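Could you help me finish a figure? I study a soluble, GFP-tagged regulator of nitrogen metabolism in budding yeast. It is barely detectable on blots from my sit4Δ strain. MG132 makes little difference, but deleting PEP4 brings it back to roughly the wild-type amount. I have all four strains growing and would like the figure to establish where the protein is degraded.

Start by finding where the rescued protein sits. Deleting PEP4 might stabilize it indirectly through nutrient signaling, although that mechanism is untested. Stain all four strains with CMAC and quantify vacuolar and cytoplasmic GFP separately. In sit4Δ cells retaining Pep4, look for luminal fluorescence and free GFP near 27 kDa. Compare band mobility with and without phosphatase treatment, since lost phosphorylation would suggest an upstream change. Claim vacuolar degradation only with vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic rescue shows that loss requires Pep4, but leaves the site unresolved.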